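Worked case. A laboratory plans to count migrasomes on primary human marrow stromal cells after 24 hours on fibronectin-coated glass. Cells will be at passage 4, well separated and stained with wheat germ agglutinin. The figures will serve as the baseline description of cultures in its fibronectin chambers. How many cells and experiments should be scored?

The surface favours one route to a product that has two. This causes trouble when such a surface is assumed to give the greatest total. These cells also make migrasomes while stationary, by retracting their edges, and poly-L-lysine gives more per cell than fibronectin, probably by anchoring fibres better. Someone seeking maximum yield would lose by choosing for migration.

Here, however, the quantity sought is the count on fibronectin itself. Stationary cells may well contribute, and their migrasomes belong in that count. A larger yield elsewhere cannot change it.

The laboratory should keep its coating and replicate as usual, with three independent experiments. Each replicate needs over 150 cells for the fraction carrying migrasomes and over 50 for the number per cell. It should report the fraction and median count for each experiment.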